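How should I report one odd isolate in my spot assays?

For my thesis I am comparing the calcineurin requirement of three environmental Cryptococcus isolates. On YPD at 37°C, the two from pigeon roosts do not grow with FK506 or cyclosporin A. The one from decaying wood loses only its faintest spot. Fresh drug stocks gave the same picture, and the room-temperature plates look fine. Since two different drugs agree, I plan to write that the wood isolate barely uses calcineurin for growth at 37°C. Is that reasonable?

Treat that lost spot as a probable lower bound, and expect a knockout to do worse. FK506 works through FKBP12 and cyclosporin A through cyclophilin A, but each needs to get in, stay in, and find enough partner. Both can fail to inhibit fully in the same cell. Your roost isolates show only that the stocks work.

1. Obtain two independent catalytic-subunit deletions in all three backgrounds. Complement at the native locus if possible, since ectopic copies may rescue only some traits.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. Grow them for 48 hours at 24°C and 37°C.
3. Score each untreated mutant against its untreated parent, allowing for any defect at 24°C. Losing n spots means about a 5^n-fold reduction. This is the comparison your thesis most needs.
4. Set the untreated mutant beside the drugged parent. If the mutant is worse off, inhibition was probably incomplete. If a drug harms the mutant further, suspect another target, especially with FK506.
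5. Compare the three backgrounds' mutants. The wood isolate could be both incompletely inhibited and somewhat less dependent.
6. Shift the warm plates to 24°C for 48 hours. Spots that recover were arrested, while those that stay blank have probably died.
7. Follow triplicate shaken cultures at both temperatures for up to 96 hours. Do this even if the plates look decisive, since a mutant that leads on agar can be about as impaired as the rest in liquid.

Evidence for the gap between drug and deletion is narrow and qualitative, so you cannot correct your score with a multiplier. Uptake, efflux, and partner abundance are also only candidate explanations. Until you have mutants, write that the isolate tolerates both inhibitors on agar.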